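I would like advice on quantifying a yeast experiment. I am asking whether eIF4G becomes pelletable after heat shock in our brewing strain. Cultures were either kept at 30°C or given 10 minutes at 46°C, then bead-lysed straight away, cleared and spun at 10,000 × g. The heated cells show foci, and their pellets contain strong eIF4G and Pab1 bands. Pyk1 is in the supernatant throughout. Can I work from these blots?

You can use them as they are. Crosslinking before lysis matters when mild stress produces fragile associations that vanish from a native pellet. Your only stress is 46°C, which produces sturdy granules, and your protein has plainly survived the preparation.

Measure unsaturated bands, correct for the share of each fraction loaded, and calculate the eIF4G pellet-to-supernatant ratio. Compare heated with unheated cultures across biological replicates. With Pyk1 remaining soluble, a consistent increase supports a stable, heat-induced association with pelletable material.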